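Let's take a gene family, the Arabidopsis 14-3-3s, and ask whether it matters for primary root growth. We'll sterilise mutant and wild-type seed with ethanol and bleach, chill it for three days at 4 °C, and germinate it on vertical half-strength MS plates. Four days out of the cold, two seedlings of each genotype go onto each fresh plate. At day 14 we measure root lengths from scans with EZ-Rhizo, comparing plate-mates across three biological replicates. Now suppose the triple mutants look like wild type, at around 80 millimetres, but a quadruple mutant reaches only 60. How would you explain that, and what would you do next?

An endpoint root measurement works for wild-type Arabidopsis because chilled seed germinates almost together and the seedlings are short and similar at transfer. Your quadruple might not share that property, since 14-3-3s take part in the hormone signalling that controls germination, so it is worth asking whether it simply started behind. Four days out of the cold, however, wild-type roots are only roughly 5 to 10 mm long. Even a mutant half that length would carry over just 3 to 5 mm of your 20 mm gap. Viewed as a delay, with later growth of roughly 7 to 10 mm a day, it would need to be two to three days behind. Such seedlings would have barely germinated when you came to move them, which would be obvious. A starting difference could contribute, but it is unlikely to explain most of the result.

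The other question is whether the four disrupted genes are responsible, because combining mutant lines can also bring along an unrelated mutation. Normal triples made from the same parents make that less likely, although an unlinked lesion could have become homozygous only in the quadruple. That calls for ordinary genetic confirmation, and it isn't the leading explanation.

I would read the 25% shortfall as a real reduction in primary root growth, most likely because these 14-3-3s overlap in function and the loss only shows once all four are gone. If you have tested all four constituent triples, any one of the genes is sufficient under these conditions. Next, restore one gene under its own promoter, which should return the roots to about 80 mm, and check an independently derived quadruple. Mark the root tips at transfer and scan daily in those experiments to obtain growth rates. Then measure meristem size and mature cortical cell length to learn whether the defect lies in cell production or elongation.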